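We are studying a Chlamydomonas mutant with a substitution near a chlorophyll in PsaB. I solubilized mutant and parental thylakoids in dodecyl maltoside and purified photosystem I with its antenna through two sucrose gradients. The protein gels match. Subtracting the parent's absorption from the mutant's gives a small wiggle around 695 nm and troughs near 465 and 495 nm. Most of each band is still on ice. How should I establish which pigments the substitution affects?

Put both samples through one more gentle gradient, and see which parts of the difference survive. Your troughs could mean that the mutant has lost an integral carotenoid, but extra loose carotenoid in the parent would look the same. Such pigment can remain after two gradients, and protein gels do not reveal it.

1. Scan an aliquot of each current band against a matched blank, with absorbance near 0.8 at 680 nm.
2. Mix the remainder with an equal volume of sucrose-free buffer, such as 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside.
3. Load both onto fresh 10–30% sucrose gradients in that buffer and spin them together, for example at 240,000 × g for 12 hours in a swinging-bucket rotor. Avoid stronger detergent, which could extract integral pigments.
4. Recover the same photosystem–antenna band from each tube and scan as before.
5. Correct the baselines and calculate S(λ) = N × A(λ)/Q. Here A is absorbance, Q is its area over 550–750 nm, and N is the chlorophyll count per monomer. Use equal counts if the substitution only shifts a band.
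6. Overlay the mutant-minus-parent curves from before and after the spin.

If the troughs disappear while the 695 nm feature holds steady, they came from loose pigment. If they merely shrink, run another gradient to see whether they level off. Features that keep their size and shape, and exceed the variation between parental preparations, are candidate mutation effects. Confirm any lasting carotenoid difference by pigment analysis of the repurified bands.

Support for this approach is limited and comes from cyanobacteria, so use the red region to check that your algal complex tolerates it. A change there suggests damage or free chlorophyll. If weakly attached antenna pigments matter to your question, report both stages, because the spin could remove a real difference.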